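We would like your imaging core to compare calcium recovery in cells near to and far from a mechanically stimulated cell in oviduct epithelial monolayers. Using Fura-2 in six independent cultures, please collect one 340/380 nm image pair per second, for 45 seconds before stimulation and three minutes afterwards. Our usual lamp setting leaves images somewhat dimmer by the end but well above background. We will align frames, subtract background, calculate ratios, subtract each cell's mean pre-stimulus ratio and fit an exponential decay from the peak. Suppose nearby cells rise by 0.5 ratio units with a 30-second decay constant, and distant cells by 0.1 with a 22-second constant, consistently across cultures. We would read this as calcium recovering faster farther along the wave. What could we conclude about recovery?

I need the fitted constants to reflect calcium removal equally well in both groups. One image pair per second resolves a 22-second decay, three minutes covers six of the slower constants, and alignment handles movement. Six cultures establish reproducibility, although a shared bias would reproduce too.

The dimming looks harmless at first, since the signal stays above background and a ratio cancels proportional losses. But nothing here shows that the losses are proportional. Fura-2 bleaching can produce fluorescent species with altered calcium sensitivity, and leakage or compartmentalization can also shift the ratio. Subtracting the pre-stimulus mean removes an offset but leaves any drift.

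Could a small drift matter? I'll suppose both groups really decay with a 30-second constant while the baseline falls by 0.01 per minute. Thirty seconds after the peak, a distant cell should have 0.037 remaining. Nearly a minute has passed since the baseline midpoint, so drift removes about 0.009, leaving 0.028. A 22-second decay would leave 0.026. The same loss barely affects a nearby cell, which should have 0.184 remaining. A drift of a few hundredths over the recording could therefore produce roughly the whole difference, in every culture. A free plateau would not fully absorb a slope, and 45 seconds of baseline is too short to extrapolate confidently. I don't know that this drift occurs, but I can't exclude it.

I also need ratio to track calcium roughly linearly. Approaching saturation would make large responses appear to decay more slowly, and clearance itself can depend on calcium level. Comparing decays over the same ratio range would address both, provided the baseline is right.

So these numbers alone would show that distant cells have smaller responses with shorter fitted constants, without establishing faster calcium recovery. I would add a full-length unstimulated recording from a matched fresh field in each culture, under identical illumination, and correct for any measured drift before fitting. I would then compare the tails of nearby responses with distant responses over their shared range. If the difference survives, I would report faster recovery in distant cells, and if it disappears, I would not attribute it to distance.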